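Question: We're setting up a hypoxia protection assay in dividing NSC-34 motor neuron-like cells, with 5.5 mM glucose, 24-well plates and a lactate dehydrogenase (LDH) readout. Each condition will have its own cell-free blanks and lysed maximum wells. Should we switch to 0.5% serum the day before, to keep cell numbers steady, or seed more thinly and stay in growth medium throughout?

Best answer: Unequal cell numbers are what people generally worry about, but separate maximum wells correct the readout for those. Notice, though, that holding numbers steady means putting a brake on growth. Growth is expensive, and cells excused from it can often ride out an energy shortage.

In your first option, low serum could reduce protein synthesis far enough for glycolysis to sustain the cells. The gap between hypoxic and normoxic wells would narrow, and useful compounds would appear inactive.

I'd seed thinly and keep 10% serum before and during exposure. Serum starvation can nearly eliminate hypoxic injury in a human neuroblastoma line supplied with glucose, probably through that saving in ATP, and you can't assume that 0.5% is enough to avoid it. Whether NSC-34 behaves likewise needs checking, as results vary by lab and cell type, sometimes in the opposite direction.

Try full, low and no serum at 24, 48 and 72 hours, each with a normoxic partner. Include 5 µg/mL cycloheximide in full serum to see whether slowing translation protects, and settle on conditions that damage the culture clearly without destroying it.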